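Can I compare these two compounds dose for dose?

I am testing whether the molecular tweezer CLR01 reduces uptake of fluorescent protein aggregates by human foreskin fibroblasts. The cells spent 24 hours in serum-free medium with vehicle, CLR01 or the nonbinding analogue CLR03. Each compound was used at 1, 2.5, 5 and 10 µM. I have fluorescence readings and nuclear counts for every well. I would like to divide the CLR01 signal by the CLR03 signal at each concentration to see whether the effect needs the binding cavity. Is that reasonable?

A rushed decision to discard your upper CLR03 wells would throw away valid evidence of specificity. Your planned comparison is appropriate at all four concentrations.

Matching becomes misleading when the control harms the cells, because its signal falls and CLR01 looks weaker beside it. In foreskin fibroblasts kept without serum for 24 hours, that concern begins above about 16.7 µM CLR03, although CLR01 is tolerated up to 50 µM. You used those same conditions and stopped at 10 µM, so your whole series lies within the expected tolerated range of both compounds.

Subtract the background, then calculate percent inhibition at each dose as 100 × (1 − CLR01 signal / CLR03 signal). Do this within each independent experiment before averaging, and plot both compounds relative to vehicle too. Since the evidence for the exact limit is thin, make the routine check that CLR03 nuclear counts resemble vehicle.

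If uptake falls with CLR01 and stays level with CLR03, you have support for a role of the cavity. You do not need separate dose ranges.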